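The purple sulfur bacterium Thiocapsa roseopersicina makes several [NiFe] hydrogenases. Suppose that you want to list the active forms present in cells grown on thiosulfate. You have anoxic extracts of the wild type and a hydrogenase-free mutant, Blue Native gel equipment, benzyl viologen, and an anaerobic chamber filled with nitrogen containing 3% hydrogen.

The staining gas can decide which forms reach your list. Hydrogen is the substrate, and it also helps reactivate oxidized enzyme. Its dissolved concentration at room temperature is about 0.8 mM multiplied by its partial pressure in atmospheres, so a tray in this chamber receives only about 24 µM. Complexes tolerate that shortage unequally, and even a major one may stay invisible.

Run equal loads of both extracts on chilled, anoxic gels. Inside the chamber, seal one gel in a gas-tight vessel with anoxic buffer and 1 mM benzyl viologen. Flush it with 100% H2 at a safely vented station and keep it under that gas. Photograph it unopened until no new bands appear. Excise every band that the mutant lacks for mass spectrometry.

The evidence for this effect is qualitative and comes from one cyanobacterial enzyme, so check it with a duplicate under chamber gas, matching load, dye and time. Take your list from the pure hydrogen gel. It shows which forms can be active, while questions about physiological activity require lower pressures.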